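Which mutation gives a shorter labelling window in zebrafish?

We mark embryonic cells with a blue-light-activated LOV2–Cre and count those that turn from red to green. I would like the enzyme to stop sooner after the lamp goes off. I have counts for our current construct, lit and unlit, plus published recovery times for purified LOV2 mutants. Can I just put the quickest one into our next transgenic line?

Best answer: Test several first, and expect more green cells without light. Recovery mutations, whether fast or slow, often damage the switch in a fusion, and excised cells accumulate throughout development. Raise lit and unlit embryos for each candidate beside the parent, score them at the same age, and reject any that leak or barely respond. Then compare survivors under short and long gaps between flashes, because a tenfold acceleration in purified LOV2 might become only twofold in Cre. Evidence is limited and varies between labs, so let your own embryos decide.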